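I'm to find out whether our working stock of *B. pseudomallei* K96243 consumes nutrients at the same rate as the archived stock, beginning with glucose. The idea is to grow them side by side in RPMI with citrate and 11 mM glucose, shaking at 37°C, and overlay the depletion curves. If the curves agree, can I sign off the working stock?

Agreement wouldn't be enough. This strain leaves much of its missing glucose in the medium as gluconate for a while, although its annotation shows no glucose dehydrogenase. The peak runs from about 30% to 90% of the supply, depending on colony variant. If our stocks contain different variants, they could lose glucose in step while consuming carbon at different rates.

I'll note the colony types in each stock and follow each type in replicate. Samples should run from inoculation to 60 hours, because gluconate can outlast glucose. Proton NMR will give me both concentrations. For each interval, net rate = (earlier glucose + earlier gluconate − later glucose − later gluconate) ÷ hours, with everything in mM. I'll also see whether biomass makes sense once citrate and amino acid use are counted.

Can I be sure this settles it? For net use of glucose carbon in this medium, yes, within the scatter of my replicates. It can't show that gluconate uptake starts simultaneously, since I only see production minus removal.

I'll sign off on glucose carbon use only if the summed curves agree.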